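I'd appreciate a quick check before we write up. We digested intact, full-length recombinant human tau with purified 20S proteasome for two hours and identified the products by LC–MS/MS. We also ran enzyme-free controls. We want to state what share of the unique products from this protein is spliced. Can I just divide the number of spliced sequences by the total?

Yes. That ratio misleads when short synthetic peptides stand in for longer substrates. Products retaining their arbitrary ends are spliced far more often than internal products, and digested synthesis impurities can mimic splicing. You digested the whole recombinant protein, so its ends belong to the molecule you are describing, and no chemical synthesis was involved.

Remove the products seen in your controls, apply your usual identification checks, and divide unique spliced sequences by all unique sequences. Report the result as the spliced share of sequence diversity in this tau digest.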